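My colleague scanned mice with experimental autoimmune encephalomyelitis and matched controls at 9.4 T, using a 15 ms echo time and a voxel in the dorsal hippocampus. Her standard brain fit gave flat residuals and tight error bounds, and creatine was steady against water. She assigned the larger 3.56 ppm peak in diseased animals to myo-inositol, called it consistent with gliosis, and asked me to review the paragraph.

Her assignment is sound. This peak becomes misleading in lumbar spinal grey matter, where glycine is plentiful and appears to outweigh the overlapping myo-inositol signal. An increase there is more likely to be glycine. Her voxel, however, was in the hippocampus, where glycine is low and myo-inositol remains the default assignment. The disease model alone gives no reason to change that, and her residuals suggest nothing is missing. She should keep the standard analysis and report raised myo-inositol, with her suitably cautious wording that it is consistent with gliosis.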